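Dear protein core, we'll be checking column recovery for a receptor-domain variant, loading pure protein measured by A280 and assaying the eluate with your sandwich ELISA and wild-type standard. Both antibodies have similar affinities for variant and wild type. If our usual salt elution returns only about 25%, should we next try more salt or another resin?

Your recovery figure would rely on one form's response to count another, and anything that responds poorly gets recorded as lost. RNA–DNA hybrids counted by enzyme digestion are underestimated in this way when some resist, probably because of a stable fold.

Here the poor responder could be your variant, leaving you chasing protein that's already in the tube. Sandwich assays can underread about fourfold despite similar affinities, possibly because capture changes the detector's site, though your pair may behave differently.

Try the load material in the ELISA first. Dilute it and the wild type in matched buffer on one plate, using A280 concentrations. Then read the eluate against the variant's own curve, even if it dilutes linearly on ours. Change the salt or resin only if recovery is still poor.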